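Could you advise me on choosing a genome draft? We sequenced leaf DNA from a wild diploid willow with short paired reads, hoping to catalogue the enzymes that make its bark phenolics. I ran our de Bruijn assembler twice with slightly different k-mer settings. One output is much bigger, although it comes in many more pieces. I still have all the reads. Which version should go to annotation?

People usually take the bigger draft as more complete, but a shattered heterozygous assembly can swell by roughly half through redundant scraps while dropping genuine sequence. That figure is untested for your willow, so check directly.

Get expected heterozygosity and haploid size from the reads' k-mer spectrum. Align the reads to each draft, deduplicate, and calculate coverage and SNP density. Surplus length with both values depressed suggests separated alleles. Enzyme loci with both elevated suggest merged paralogs. Annotate the contiguous version that meets expectations, and try adjacent settings if neither does.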